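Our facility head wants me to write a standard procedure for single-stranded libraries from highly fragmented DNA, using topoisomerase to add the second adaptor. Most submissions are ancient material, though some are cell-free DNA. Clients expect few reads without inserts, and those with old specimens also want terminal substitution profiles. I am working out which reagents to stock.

The deciding question is whether a sample contains uracil that someone needs to see.

Where it does, destroying dimers with uracil-DNA glycosylase (UDG) and APE 1 is risky even after strand copying. It can flatten 3′ C-to-T while sparing 5′ damage, and our yield and mapping checks would pass the library. Support for this is still slim, so I will validate on a split extract.

For ancient submissions I will stock a short, HPLC-purified, 5′-phosphorylated first adaptor carrying dSpacer, an abasic mimic, in place of uracil near the 5′ end. Staff will ligate, copy, add the second adaptor, purify, fill in for five minutes at 72°C and amplify. They must use uracil-tolerant polymerases and no UDG or APE 1. Controls will be damage plots for both ends, a blank and an input titration, as dimers break through sooner this way when DNA is scarce.

Cell-free DNA has negligible uracil, so it gets the uracil adaptor, with 1 µL of each enzyme per 50 µL PCR mix at 37°C for 15 minutes before fill-in.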